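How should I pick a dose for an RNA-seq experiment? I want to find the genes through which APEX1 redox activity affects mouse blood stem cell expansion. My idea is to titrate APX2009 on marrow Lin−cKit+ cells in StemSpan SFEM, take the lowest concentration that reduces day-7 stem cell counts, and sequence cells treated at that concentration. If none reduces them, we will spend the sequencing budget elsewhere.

Most people would keep stepping up the concentration until the counts moved. In SFEM, though, higher doses still give no detectable expansion defect, so you could cancel a worthwhile project. The same compound at 2 µM cuts phenotypic stem cell yield roughly in half over seven days in polyvinyl alcohol (PVA) medium.

Do your titration in PVA, starting around 2 µM and maintaining the drug at feeds. Compare absolute stem cell numbers with vehicle, and confirm with 5 µM E3330. Then sequence PVA cultures at an effective, minimally toxic dose.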